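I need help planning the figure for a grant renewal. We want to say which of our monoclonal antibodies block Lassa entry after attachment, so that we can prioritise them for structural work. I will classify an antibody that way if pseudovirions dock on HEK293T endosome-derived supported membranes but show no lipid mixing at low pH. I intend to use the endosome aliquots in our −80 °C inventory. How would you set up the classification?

Start with a new isolation. Previously frozen endosomes yield malformed membranes with normal docking and no fusion, exactly your criterion for a hit, even with no antibody present. An attachment check will not expose this.

Keep the new material at 4 °C and finish within a fortnight. It will lose roughly 25% of its fusion activity meanwhile, so pair every antibody with a same-day, antibody-free control from that isolation. Inspect the membranes, and assign an antibody to the post-attachment class only when it preserves docking and suppresses fusion that this control clearly shows.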